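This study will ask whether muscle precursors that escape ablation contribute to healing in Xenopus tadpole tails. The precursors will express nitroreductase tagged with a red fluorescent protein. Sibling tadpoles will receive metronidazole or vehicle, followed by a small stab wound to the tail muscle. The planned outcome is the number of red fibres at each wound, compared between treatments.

Each fibre will be tracked in 3D at fixed settings, before injury and at about two hours, one day and two days, or longer if vehicle tadpoles require it. In larval zebrafish, wounding after such ablation briefly reddens fibres, inflating the apparent precursor contribution, and vehicle controls miss this. We will therefore check for early, fading label in tadpoles before treating red fibres as descendants. Counts will be shown with and without transient fibres, which will also be listed separately. The primary outcome will be new, lasting label, timed against vehicle animals.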